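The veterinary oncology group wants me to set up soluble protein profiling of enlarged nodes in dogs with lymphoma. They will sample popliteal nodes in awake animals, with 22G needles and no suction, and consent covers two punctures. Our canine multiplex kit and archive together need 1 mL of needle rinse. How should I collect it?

Nearly all of that millilitre will be buffer. Where the real specimen is so small a fraction, yield can limit the measurement well before impurity does. If I simply chose the clearest rinse, I might be choosing the emptiest, and would report proteins missing from tumours that contain them.

In healthy human neck nodes, the second pass gives the richer, more reproducible profile, on scant evidence and for reasons not established. I'm changing species, site, gauge and disease state, so I need to test it.

For the first few dogs I'll enter the same node twice with fresh needles, and keep each first 1 mL flush of ice-cold PBS apart. Both get five minutes at 400 g, then the supernatants go to −80°C, as does one from a matching needle of the dog's blood. I'll compare abundance, agreement between dogs and proteins undetected in blood. If pass two wins, its first flush becomes our standard, even when bloodstained.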